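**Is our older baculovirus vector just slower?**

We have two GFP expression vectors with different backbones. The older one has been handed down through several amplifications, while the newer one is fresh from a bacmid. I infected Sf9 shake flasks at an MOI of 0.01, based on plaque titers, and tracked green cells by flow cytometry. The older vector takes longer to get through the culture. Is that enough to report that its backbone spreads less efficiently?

**Accepted answer**

Not yet. Repeated amplification can enrich defective particles that make no plaques but compete with complete virus in shared cells. Matching plaque titers leaves that burden unmatched, and it can still matter at 0.01.

Split one culture into triplicate flasks for each vector at 0.001, 0.01 and 0.1, choosing 0.001 as your main comparison in advance. For 20 million cells, add 20,000, 200,000 or 2 million plaque-forming units. Should any lowest-dose flask fail to take, roughly triple that dose for both vectors.

Plot the time courses together and test whether the vector gap depends on dose, treating flask as a repeated measure. If the old vector trails only at the larger inputs, especially with flattened curves, the preparation is the likely culprit. Trailing at all inputs before saturation supports your backbone explanation. Trailing only at 0.001 may also reflect a real spreading difference.

Nothing firmly establishes 0.001 as low enough for your system. Check a suspect stock's genome-to-plaque ratio, then rerun the two extreme doses with plaque-purified material.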